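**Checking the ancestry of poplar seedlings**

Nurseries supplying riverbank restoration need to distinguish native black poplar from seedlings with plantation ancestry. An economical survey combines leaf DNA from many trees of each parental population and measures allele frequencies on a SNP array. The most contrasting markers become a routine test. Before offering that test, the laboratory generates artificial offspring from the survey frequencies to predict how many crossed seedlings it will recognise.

Measure how much pooling inflates divergence, and remove at least that much before generating offspring. Pooled readings can overstate Fst despite probe correction, perhaps because uncommon shared alleles register as missing. Predicted accuracy then rises too, even in pools reserved for validation.

Assay a set of trees both separately and pooled, preferably excluding calibration trees. Compare the two Fst values against a common reference, for all markers and for the panel. Relative inflation on the order of a tenth is plausible, but evidence is sparse, and degraded leaf DNA may behave worse.

Set pooled frequencies of 0 and 1 to ε and 1 − ε, basing ε on the true frequencies of undetected alleles (initially 0.025). In each pooled population, substitute for every frequency f the first Beta(kf, k(1 − f)) draw lying closer to the other parent's frequency. Start at k = 200 and decrease it until panel Fst falls sufficiently.

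Repeat with stands uninvolved in marker choice. The resulting frequencies serve only as conservative simulation inputs and should not be published as unbiased estimates.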